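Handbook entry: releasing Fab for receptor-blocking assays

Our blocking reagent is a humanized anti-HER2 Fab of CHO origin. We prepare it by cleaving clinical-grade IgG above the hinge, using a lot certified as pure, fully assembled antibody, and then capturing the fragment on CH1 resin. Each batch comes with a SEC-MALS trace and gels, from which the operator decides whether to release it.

1. Confirm the source lot. Fab-like Fd homodimers can arise when separate chains are co-expressed, but these arms come from verified IgG and are already correctly paired. No additional pairing test is needed.
2. Require one SEC-MALS peak near 50 kDa, because larger species suggest aggregation or incomplete cleavage.
3. Check that the gels show no residual IgG and that the reduced chains run near 25 kDa, since uncut antibody could cross-link receptors.
4. Measure A280 to set the dose, and release the batch as Fab.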